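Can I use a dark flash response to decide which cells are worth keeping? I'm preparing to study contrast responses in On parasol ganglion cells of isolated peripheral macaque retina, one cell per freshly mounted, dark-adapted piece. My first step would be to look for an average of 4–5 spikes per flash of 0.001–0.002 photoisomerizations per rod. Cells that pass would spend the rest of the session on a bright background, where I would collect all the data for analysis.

Yes, you can. The time to worry is when you compare dark responses from before and after a background. In isolated peripheral macaque retina, an On parasol cell's response per unit flash strength is slightly below its peak in darkness, and light exposure shrinks that deficit, so the change can resemble drift.

Your screen comes before the piece has seen any background, and you never reuse a piece or return to darkness. There is no earlier exposure to affect it. Screen in darkness as planned, and keep the cells that pass.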